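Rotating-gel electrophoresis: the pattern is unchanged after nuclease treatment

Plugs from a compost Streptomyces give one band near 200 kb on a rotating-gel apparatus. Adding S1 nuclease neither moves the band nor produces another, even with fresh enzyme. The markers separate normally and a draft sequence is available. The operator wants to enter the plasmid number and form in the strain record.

Treat one plasmid as a lower bound. On this apparatus, as on other pulsed-field systems, S1 can release a circle from the well onto an existing band of similar size.

To check, keep the wells on the gel and hybridize both lanes with probes specific to each suspected replicon. A retained circle appears in the well without enzyme and in the band with it.

Before entering "linear," cut at a single site remote from the proposed ends, because circles sometimes band untreated. Linear molecules split into two shorter fragments, whereas circles give one of full length.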